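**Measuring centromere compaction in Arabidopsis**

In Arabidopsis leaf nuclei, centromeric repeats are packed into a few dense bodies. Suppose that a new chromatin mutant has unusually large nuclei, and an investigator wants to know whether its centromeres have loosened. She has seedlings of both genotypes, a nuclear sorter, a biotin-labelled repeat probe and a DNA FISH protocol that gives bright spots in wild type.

A protocol proven in wild type still needs testing in the mutant, because formaldehyde can suppress detection in one genotype alone. High copy number is no guarantee against this. Measuring whichever spots remain may exclude the very nuclei that have changed most.

Begin by fixing both genotypes in 0.1%, 0.3% and 1% formaldehyde for the same time and at the same temperature. For each preparation, divide the number of intact nuclei with signal by all intact nuclei examined. Choose a single concentration at which this fraction is high and similar in both genotypes and DAPI outlines are preserved. Compare volumes at that concentration, and publish the fractions too.

Verify that wild-type centromeres look normal and that hybridization leaves nuclear size and shape unchanged in each genotype. If mutant nuclei are blank but spreads fixed in 3:1 ethanol and acetic acid hybridize, the repeat is present, so reduce the formaldehyde.

The 0.1% value rests on qualitative evidence from one Marchantia repeat. The Arabidopsis pilot must decide the concentration used here.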